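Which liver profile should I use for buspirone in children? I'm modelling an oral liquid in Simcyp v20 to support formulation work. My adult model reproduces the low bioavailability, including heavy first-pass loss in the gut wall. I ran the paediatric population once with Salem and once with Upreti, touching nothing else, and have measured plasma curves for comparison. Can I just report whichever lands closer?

Not yet, because your runs also differ in the intestine. In v20, choosing Salem gives you gut CYP3A4 that rises with age, while choosing Upreti gives you no gut ontogeny. Oral AUC is dose × fa × Fg × Fh / CL, so an error in Fg, the fraction surviving the gut wall, can pass for an error in clearance.

Open the intestinal settings and enter the same curve for both liver profiles. Do that three times, using the maturing curve, a flat one, and the Upreti liver parameters. Don't alter CYP3A5 ontogeny. Export enzyme abundances, Fg and clearance by age, and make sure more enzyme means less exposure.

Score AUC, Cmax and trough using 10^mean(|log10(predicted/observed)|), aiming for 2 at most, and regress the individual ratios on age. You want small errors and a level line. If your liver choice depends on the intestine you entered, say that the data can't identify it.

For tacrolimus, putting Upreti in both organs can largely remove a roughly twofold overprediction. That rests on little evidence and experience varies, so see whether your buspirone measurements agree.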